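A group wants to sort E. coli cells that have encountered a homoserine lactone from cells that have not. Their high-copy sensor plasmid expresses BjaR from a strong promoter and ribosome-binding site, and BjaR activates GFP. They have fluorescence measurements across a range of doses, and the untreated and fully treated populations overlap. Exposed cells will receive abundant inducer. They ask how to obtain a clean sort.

Each cell's fluorescence arises from both ligand-bound and weakly active unbound BjaR. Model promoter activity as R/(K + R) when induced and εR/(K + εR) otherwise, with activator abundance R, saturation constant K and small ε. When R greatly exceeds K, lowering it mainly reduces leak. Induced fluorescence can even rise, possibly through freed resources. Moving the sorting gate cannot create that separation. Therefore, cut BjaR translation about a hundredfold with the ribosome-binding site B0033 before setting gates. The half-maximal dose rises, so remeasure it and use twentyfold more. This model is simplified, so confirm separation against the original sensor.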